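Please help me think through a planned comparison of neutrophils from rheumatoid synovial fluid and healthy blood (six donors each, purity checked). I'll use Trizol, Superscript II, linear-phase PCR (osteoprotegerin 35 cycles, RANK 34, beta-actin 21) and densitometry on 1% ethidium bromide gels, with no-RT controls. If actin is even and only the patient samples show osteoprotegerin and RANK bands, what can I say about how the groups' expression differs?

The meaning of an empty lane depends on the detection limit. An ethidium bromide band needs a few nanograms of DNA, roughly ten billion copies of a product several hundred base pairs long. At 1.8- to 1.9-fold per cycle, 34 or 35 cycles give roughly 500 million- to six billion-fold amplification. The threshold is therefore around a few to a few tens of cDNA molecules, or hundreds with poorer efficiency. Actin, at 21 cycles, needs thousands of times more template, so even actin confirms comparable input but says little about sensitivity for rare messages.

Healthy neutrophils could thus contain transcripts that go unseen. However, the same threshold applies to both groups, so it cannot reverse their order. It could exaggerate a small difference if patient bands were barely visible, whereas bands ten times above the limit would imply roughly a tenfold difference or more. Saturation is a minor concern with linear-phase cycling, including for actin at 21 cycles.

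Other cells deserve a brief calculation, because synovial mononuclear cells can carry roughly ten times as much RNA as neutrophils. One percent contamination could supply about a tenth of the RNA. The purity check limits this risk, and it would mainly matter if the bands were faint and tracked residual mononuclear counts across donors.

The supported conclusion is that osteoprotegerin and RANK mRNAs are more abundant, relative to actin, in rheumatoid synovial fluid neutrophils, and are undetected in healthy blood neutrophils under these conditions. That does not establish complete absence or give a fold change, although diluting patient cDNA until the bands vanish would provide a lower bound. The result concerns mRNA only, and because the groups differ in both disease and location, attributing it to rheumatoid arthritis itself or to entry into the joint would require the patients' blood neutrophils as well.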